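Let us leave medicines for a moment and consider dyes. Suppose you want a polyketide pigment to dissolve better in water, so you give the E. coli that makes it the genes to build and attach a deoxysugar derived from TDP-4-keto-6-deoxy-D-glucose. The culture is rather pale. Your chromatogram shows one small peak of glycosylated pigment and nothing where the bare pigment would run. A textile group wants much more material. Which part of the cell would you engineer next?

Most people say the synthase. But adding sugar genes can shrink polyketide output itself, and a trickle is easily glycosylated completely. So grow a matched strain without those genes. Divide your producer's glycoside plus aglycone by that strain's aglycone, all in moles. If the answer is far below one, first delete the competing sugar genes rmlC, wecDE and vioAB where present, keeping rmlA and rmlB. For a macrolide, that can bring roughly tenfold more product despite complete conversion. The evidence may not extend to pigments, so test the deletion strain beside its parent.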